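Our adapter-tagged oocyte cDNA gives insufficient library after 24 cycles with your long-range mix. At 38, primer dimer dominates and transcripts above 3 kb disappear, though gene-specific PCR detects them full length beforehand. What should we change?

The extra cycles are most likely letting primer dimers and short cDNAs outcompete the long transcripts. Your gene-specific PCR shows that the long cDNA is there, so I'd amplify in short rounds with a cleanup between them, rather than run 38 cycles straight. This can keep long and short products amplifying together, probably by removing dimers before they build up and renewing the reagents.

1. Clean up before PCR. Leftover adapter and RT primer seed dimers, so use 0.6–0.8× SPRI beads, with low-binding tubes to limit losses.
2. Reduce dimer formation. Use a hot start or assemble on ice, and try 0.1–0.2 µM primer. If your design permits, use the same adapter sequence at both ends with a single primer, which makes short products fold shut and amplify poorly.
3. Run ten cycles first. Keep denaturation to 10–15 seconds and allow about one minute per kb of your longest transcript, at the mix's recommended extension temperature.
4. Purify with 1.0× beads, elute in 30 µL, and carry 10 µL into fresh mix for ten more cycles, saving the rest. Repeat for up to four rounds in total. Use qPCR on a small aliquot to choose the last round's cycle number, stopping before the plateau.
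5. Only if long transcripts remain scarce, size-select saved early-round product above about 3 kb and amplify that fraction separately. Pool afterward, bearing in mind that this distorts relative abundance.

Whole cDNA may respond less well than a simple amplicon mixture, and a full size range doesn't guarantee true proportions. Try this on spare cDNA, checking sizes after each round alongside a no-template control and a blank carried through tagging. Dimer in the no-template control implicates the PCR primers, while dimer only in the tagging blank points to adapter carryover. Also test one long transcript with an adapter primer and a gene-specific primer, at each end in turn. Gene-specific PCR alone doesn't prove that both adapters are attached, and failure here means the tagging needs fixing.

If competition persists, emulsion PCR separates the templates so that long molecules can tolerate high cycle numbers, though it needs a pilot for long products. Pooling more oocytes or choosing a lower-input library preparation would also cut the cycles needed.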